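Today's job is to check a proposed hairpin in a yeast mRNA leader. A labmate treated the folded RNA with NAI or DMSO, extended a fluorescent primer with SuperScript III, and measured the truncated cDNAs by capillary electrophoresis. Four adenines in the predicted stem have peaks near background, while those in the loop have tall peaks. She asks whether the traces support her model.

Quiet adenines would give me pause if NAI adducts had been read as mutations by TGIRT-III, because that combination can leave even unpaired adenines with little signal. Her experiment counts reverse-transcription stops, however, and adenine normally responds well to NAI in that readout, as her loop peaks confirm.

I will subtract the DMSO trace, normalize all four bases together, and fold with the adenine constraints included. I can tell her that low reactivity in the stem and high reactivity in the loop support the hairpin.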